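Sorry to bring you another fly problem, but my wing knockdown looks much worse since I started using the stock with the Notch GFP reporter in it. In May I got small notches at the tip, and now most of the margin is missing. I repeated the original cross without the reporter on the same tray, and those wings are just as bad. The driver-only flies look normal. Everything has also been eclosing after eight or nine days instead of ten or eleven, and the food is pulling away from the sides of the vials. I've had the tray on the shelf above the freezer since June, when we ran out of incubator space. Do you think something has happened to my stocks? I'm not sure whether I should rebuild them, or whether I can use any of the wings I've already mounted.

Your stocks are almost certainly fine, and I wouldn't rebuild them. The tray is very likely too warm, because freezers release heat into the air around them. Eclosion in eight or nine days suggests about 28 to 29°C, and the shrinking food fits a warm, dry spot. GAL4-driven knockdown is generally stronger at those temperatures, and your cross without the reporter has already shown that the reporter isn't responsible.

Here is what I'd do:

1. Leave a min/max thermometer or logger beside the vials for a day or two, ideally with the probe in a vial of water. A single reading could miss the peaks as the compressor cycles.
2. Move any stocks off that shelf and onto fresh food now, since prolonged heat reduces male fertility.
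3. Repeat the crosses with and without the reporter at 25°C, including driver-only and RNAi-only controls. You only need to borrow room for a few vials. After two or three days, flip the parents into new vials and put those on the shelf, so you can compare siblings.
4. Score the wings in about two weeks, keeping the sexes separate. Small notches at 25°C and severe loss on the shelf would settle it. Only if they remain severe at 25°C would I go back to backup copies of the driver and RNAi lines.

Keep the wings you've mounted. The May ones stand as they are, and the later ones are useful qualitative examples of a stronger knockdown, alongside their controls from the same tray. Label them with the date and "uncontrolled temperature", don't pool them with the May set, and repeat anything you want to quantify for publication. The same goes for any reporter images taken since June.

If incubator space stays tight, give it to the crosses and keep the stocks in a cool cupboard. You may also get something useful out of this, since running the cross deliberately at 25 and 29°C should give you both mild and strong phenotypes.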